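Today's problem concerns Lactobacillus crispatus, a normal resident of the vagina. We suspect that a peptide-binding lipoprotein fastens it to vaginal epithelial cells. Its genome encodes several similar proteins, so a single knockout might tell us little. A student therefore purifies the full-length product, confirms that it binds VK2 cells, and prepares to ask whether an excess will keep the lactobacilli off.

Ask what else that reagent binds. If it also reattaches to lactobacilli, an occupied receptor becomes a new landing site. Adhesion may jump by an order of magnitude, and the student may discard a true adhesin. She should cut away the bacteria-binding portion, trying the N-terminus first, and establish by flow cytometry that the remainder recognizes VK2 cells alone. Both forms then go into neighboring wells, with an irrelevant protein as the baseline. Inhibition by the remainder shows that it blocks sites the bacteria use, while enhancement by the long form exposes the tethering.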